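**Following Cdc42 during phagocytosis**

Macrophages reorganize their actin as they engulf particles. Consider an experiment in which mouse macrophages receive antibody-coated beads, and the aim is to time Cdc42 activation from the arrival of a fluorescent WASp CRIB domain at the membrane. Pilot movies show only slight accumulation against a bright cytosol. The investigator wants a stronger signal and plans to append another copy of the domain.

A stronger probe is useful only if it remains cytosolic until needed. Directly linked WASp CRIB domains fail this requirement in HeLa cells, where they line the unstimulated plasma membrane despite a weak promoter. Such a baseline would obscure the onset of activation. The observation is qualitative, concerns one construct and has no established mechanism, so it needs checking in macrophages.

Prepare three alternatives: a single-domain fusion, two domains flanking the fluorescent protein, and one domain attached to dimericTomato. The flanking and dimeric forms lessen premature localization without abolishing it, and both relocate better than the single domain. Before adding beads, compare each with free fluorescent protein and discard those with a marked rim.

Test the rest at low expression by recruiting the ITSN1 catalytic region to the membrane with rapamycin for about five minutes. Calculate 100 × (1 − after/before) from background-corrected cytosolic intensities, expecting most fluorescence to stay put. Confirm that the membrane-to-cytosol ratio increases, and include a membrane marker, since folded membrane also looks bright. Check responses to Rac and Rho activators before attributing the signal to Cdc42.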